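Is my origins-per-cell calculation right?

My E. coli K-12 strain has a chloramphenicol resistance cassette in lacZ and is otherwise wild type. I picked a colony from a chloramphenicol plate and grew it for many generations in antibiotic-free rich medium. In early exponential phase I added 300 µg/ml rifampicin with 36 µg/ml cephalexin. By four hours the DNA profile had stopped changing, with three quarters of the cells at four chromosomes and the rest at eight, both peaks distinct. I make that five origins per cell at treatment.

Five is right. The mean is the sum of each chromosome number times its share of the population, so you have 4 × 0.75 + 8 × 0.25 = 5.

The thing to establish with a question like this is which drug stopped initiation. When chloramphenicol does that job, new rounds can keep starting after translation has ceased. They finish normally and push the count up without spoiling the peaks. Experience with this differs among labs, so if you ever treat a sensitive strain that way, check half of the culture against rifampicin.

In your experiment, chloramphenicol was only on the selection plate, many generations earlier. The cells you measured were arrested with rifampicin plus cephalexin, the standard pairing, so that source of overcounting is absent. Nothing in the genotype suggests hyperactive or overproduced DnaA, and a settled profile with distinct peaks is the normal evidence that replication finished.

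Report five origins per cell, as measured by rifampicin and cephalexin runout, along with your growth conditions. You do not need to adjust the value.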